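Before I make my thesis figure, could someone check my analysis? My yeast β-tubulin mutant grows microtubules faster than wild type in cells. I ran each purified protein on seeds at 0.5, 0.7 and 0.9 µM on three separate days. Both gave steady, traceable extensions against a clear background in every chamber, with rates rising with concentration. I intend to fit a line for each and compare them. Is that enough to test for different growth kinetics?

Yes, go ahead. Extra dilutions, or blending with wild type as a fallback, are needed when a mutant favors assembly so strongly that seeded growth cannot be measured at wild-type concentrations. Yours grows cleanly at all three, and fast growth in cells is no reason by itself to change the design. Fit rate against concentration as v = kC − b, then compare the slopes, which reflect apparent on-rates, and the rates at each shared concentration. Estimate uncertainty from your independent days. The purified proteins may prove similar despite the difference in cells.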